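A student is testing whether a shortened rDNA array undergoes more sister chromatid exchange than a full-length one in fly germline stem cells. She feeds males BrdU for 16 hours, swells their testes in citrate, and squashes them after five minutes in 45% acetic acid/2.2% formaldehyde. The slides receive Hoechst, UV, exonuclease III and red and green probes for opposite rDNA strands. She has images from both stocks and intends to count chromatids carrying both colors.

The 45% acetic acid is the detail to notice, because this assay needs the parental DNA strands to survive digestion.

**1. Why might a two-colored chromatid mislead her?**

Five minutes in that much acid can be enough to produce hybridization unrelated to BrdU. The likely route is DNA breakage that opens either strand to exonuclease III. The extra color could resemble an exchange or mask a real one.

**2. What should she do differently?**

She should prepare new testes from both stocks, fixing for 4–5 minutes in 13% acetic acid/4% formaldehyde. To make it, she adds 250 µL of 16% formaldehyde and 130 µL of glacial acetic acid to 620 µL of water.

**3. How will she know that she can start counting?**

Testes from males given no BrdU should show essentially nothing after identical processing, and labeled chromosomes without exchange should have one red and one green sister. Since 13% is a practical choice with no demonstrated optimum, lingering control signal calls for trying less acid while keeping the spreads readable.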